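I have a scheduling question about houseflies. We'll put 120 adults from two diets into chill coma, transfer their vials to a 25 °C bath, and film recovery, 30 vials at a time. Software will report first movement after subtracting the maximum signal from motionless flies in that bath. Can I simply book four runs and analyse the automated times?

Best answer: Your schedule relies on one threshold crossing being a fair measure of each animal, and that depends on the assay. On heat ramps, last movement scored with a threshold from constant heat can come late and inflate the thermal limit. The probable reason is that prolonged warming creates artifacts after coma that the calibration never included.

You, however, are timing first movement after chill coma, at a steady temperature, with noise measured under matching conditions. For that endpoint, automated and manual scoring show no detectable difference, though the evidence comes from one rig, so treat your times as a relative comparison between diets. Book the four runs, put 15 flies from each diet in each, randomise their positions, and analyse the automated times with run as a block.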